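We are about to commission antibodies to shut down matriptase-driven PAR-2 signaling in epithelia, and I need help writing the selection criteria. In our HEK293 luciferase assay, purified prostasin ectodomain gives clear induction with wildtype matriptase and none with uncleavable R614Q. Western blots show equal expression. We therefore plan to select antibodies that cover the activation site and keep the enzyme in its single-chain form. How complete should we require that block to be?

Even a complete block might leave signaling intact. R614Q is silent with prostasin ectodomain, yet performs roughly like wildtype when the same cell expresses active, membrane-anchored prostasin. Your positive control and blots would look fine either way. Settle this before placing the order.

1. Replace the purified protein with a plasmid for full-length prostasin, checking that its anchoring signal is intact. This is the decisive change.
2. Grow HEK293 cells for 24 hours in coated 24-well plates, starting from 250,000 per well.
3. Deliver 100 ng apiece of the prostasin, matriptase, PAR-2 and HAI-1 constructs, plus 50 ng of serum response element firefly and 20 ng of Renilla reporters. HAI-1 curbs spontaneous signaling and favors cleaved matriptase as a target, so fix its amount.
4. Test wildtype, R614Q, inactive S805A and no matriptase against active prostasin, S238A prostasin and vector.
5. Feed at 18 and 48 hours, withdraw serum overnight, and measure firefly/Renilla. Divide by the value from matriptase-free wells with matching prostasin.
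6. Look for wildtype and R614Q responses with active prostasin, and background elsewhere. Troubleshoot a silent R614Q before interpreting anything.
7. Verify receptor cleavage in fibroblasts with alkaline phosphatase-tagged PAR-2. Wash 48 hours after transfection, collect for four hours, then remove the remaining tag with 10 nM trypsin for 20 minutes. Normalize the released/stripped ratio to vector. R614Q should need prostasin, although wildtype may not.

If the mutant signals, select antibodies for suppression of signaling in this coexpression format, using both wildtype and R614Q. Preserving the single-chain band would be an inadequate criterion.

The evidence for the format difference is narrow, covering one mutant in overexpressing cells, and anchorage has not been separated from dose or exposure time. The assay also cannot say which protease cuts PAR-2. Check your lead antibodies in the epithelial cells you care about.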